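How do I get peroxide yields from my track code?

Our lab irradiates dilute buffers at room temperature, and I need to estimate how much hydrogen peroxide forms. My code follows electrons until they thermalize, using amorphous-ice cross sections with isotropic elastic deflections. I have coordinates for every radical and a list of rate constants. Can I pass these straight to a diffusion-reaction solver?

Best answer: Regenerate the electron coordinates first. Hydrated electrons consume both hydroxyl radicals and peroxide, so their starting positions affect your yield. Isotropic deflection is the right way to use those ice values, but they are too weak for liquid water. Electrons below about 20 eV end up too far out, and scaling the table only moves the mismatch to other energies.

Switch to elastic mean free paths derived from liquid microjets, with σ_el = 1/(nλ_el) and n = 33.4 nm⁻³. Use the angular tables that accompany them, inverting the cumulative distribution of (dσ/dΩ)sin θ for θ and picking the azimuth uniformly. Make sure σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer values. Your vibrational losses can stay.

Not every lab finds the same improvement, so test it yourself. Compare with photoinjection distances below 2.5 eV, then with the 7–8 nm root-mean-square radiolysis separation, both at 8–14 eV and over your whole secondary spectrum. Once those hold, run the solver and divide the peroxide count by the deposited energy.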